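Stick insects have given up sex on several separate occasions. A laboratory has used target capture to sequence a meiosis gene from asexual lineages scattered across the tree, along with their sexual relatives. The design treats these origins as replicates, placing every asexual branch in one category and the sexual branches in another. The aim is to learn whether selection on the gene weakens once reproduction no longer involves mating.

Test each asexual origin separately before interpreting a combined RELAX result. The reason follows from how the substitutions accumulated.

After each origin, the gene evolved independently. A lineage that still makes eggs through modified meiosis may need it, whereas another may not. Lineage i therefore has its own exponent in ω(i) = ω(reference)^Kᵢ, where ω is dN/dS. Giving all origins one label imposes K₁ = K₂ = … = K. The fitted compromise leans toward the lineages carrying the most information, and its p-value tests only whether that shared K differs from 1. It can thus indicate intensification, K > 1, while one origin is significantly relaxed.

To remove the imposed equality, label one origin at a time as test, including any internal branches. Specify the same sexual reference each time and leave the other asexuals unlabelled. Correct for multiple tests, then compare directions. Agreement supports a combined summary, while conflict calls for separate reporting. Young origins with a few short branches offer little power, so their nonsignificant results settle nothing.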